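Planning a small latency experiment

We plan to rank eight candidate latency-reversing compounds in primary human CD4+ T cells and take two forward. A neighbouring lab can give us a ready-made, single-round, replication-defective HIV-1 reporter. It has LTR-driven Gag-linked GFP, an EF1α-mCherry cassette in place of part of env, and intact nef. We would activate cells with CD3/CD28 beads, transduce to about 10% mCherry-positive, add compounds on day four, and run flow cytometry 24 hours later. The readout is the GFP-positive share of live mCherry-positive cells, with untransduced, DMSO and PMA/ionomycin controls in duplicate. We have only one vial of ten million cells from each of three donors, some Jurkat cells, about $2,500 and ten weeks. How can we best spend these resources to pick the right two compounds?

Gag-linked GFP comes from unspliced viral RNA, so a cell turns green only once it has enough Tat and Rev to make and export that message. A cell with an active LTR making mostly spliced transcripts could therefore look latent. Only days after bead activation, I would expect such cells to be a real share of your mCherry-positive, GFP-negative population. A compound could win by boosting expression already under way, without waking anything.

Before interpreting any gain, then, I would ask whether the construct itself runs short of Tat and Rev. Their coding exons lie on either side of the env region that now holds EF1α-mCherry. An active cassette in that intron could disturb their transcription or splicing. You might then rank compounds by how well they overcome a reporter defect, and discard useful ones. Results with this design vary among labs, so the defect is only a possibility, but you have no spare donor cells.

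Start by transfecting Jurkats with the reporter and its cassette-free counterpart, and measure spliced tat/rev RNA relative to gag. Comparable levels would support using it. A large deficit means asking for a validated reporter with the cassette beyond the second tat and rev exons, which matters more here than keeping nef.

Allow about three weeks for this, then use the remaining money on the three donors with your planned controls. Take forward the two compounds that raise GFP most consistently without killing cells, bearing in mind that the ranking describes recently activated cells.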